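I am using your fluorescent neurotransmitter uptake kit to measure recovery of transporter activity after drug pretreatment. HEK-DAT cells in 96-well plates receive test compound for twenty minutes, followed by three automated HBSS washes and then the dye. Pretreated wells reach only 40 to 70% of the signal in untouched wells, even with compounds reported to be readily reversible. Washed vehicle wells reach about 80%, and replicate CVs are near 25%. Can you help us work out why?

The washes are probably dislodging cells, given the vehicle loss and high CVs. Compare wells under a microscope before and after washing. Use poly-D-lysine plates, dispense warm HBSS containing calcium and magnesium slowly against the wall, and raise the aspiration pins. Normalize to washed vehicle, which puts your recovery at about 50 to 88%.

The remaining deficit is most likely residual drug, since lipophilic compounds leak back out of cells. Add dye 0, 15, 30 and 60 minutes after washing, with matched vehicle wells and buffer changes, and read initial slopes, subtracting a 10 µM nomifensine control.

If buffer from recovering wells inhibits untreated cells, that confirms carryover, so add five-minute soaks with 0.1% BSA. If inhibition persists without carryover, check for DAT internalization by surface biotinylation, particularly after amphetamines.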